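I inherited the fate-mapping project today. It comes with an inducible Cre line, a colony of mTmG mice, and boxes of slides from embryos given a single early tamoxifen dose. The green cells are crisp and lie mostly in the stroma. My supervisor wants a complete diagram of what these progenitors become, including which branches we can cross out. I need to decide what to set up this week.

I should run R26R-EYFP alongside mTmG before crossing out any branch. Crisp cells tell me that recombined cells are easy to see. They don't tell me how many progenitors went through the pulse without recombining. Two Rosa26 reporters can be more than an order of magnitude apart on that, enough for a real branch to vanish from these slides.

With Wnt2-CreERT2 I would simply pick EYFP, which is fainter but marks many more cells. That ranking rests on narrow evidence with no established mechanism, though, so our driver needs its own test.

Breeding comes first. Driver heterozygotes mated to EYFP/mTmG animals will give me siblings with one reporter or the other, all exposed through the same mother. I'll leave some pregnancies without tamoxifen to check for leak.

Then I need flow cytometry to get labeled cells over live cells for each embryo. I'll take the ratio between reporters inside each litter, and repeat over several litters because it will jump around. I mustn't use it to scale up the old counts. Embryos with both alleles would be good confirmation, provided I can book the spectral cytometer or get filters that split GFP from YFP.

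The real question is whether the list of fates changes. I'll cut thick sections, boost them with anti-GFP, and hunt for small clusters on the confocal. That antibody sees both proteins, so only single-reporter embryos get stained. For each cell type, I'll divide marker-positive labeled cells by all labeled cells and compare reporters. Anything new needs independent markers and a look at where the driver is expressed at dosing.

On the diagram, the labeled share of each compartment will be a minimum, with other sources left open. If the second reporter falls through, blank branches get a question mark and a note that limited recombination could conceal a contribution.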